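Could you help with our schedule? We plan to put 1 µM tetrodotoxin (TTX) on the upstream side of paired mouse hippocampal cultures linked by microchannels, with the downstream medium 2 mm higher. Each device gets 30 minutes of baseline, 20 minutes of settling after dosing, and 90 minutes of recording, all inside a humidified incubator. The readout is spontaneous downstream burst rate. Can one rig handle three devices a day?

Evaporation is the usual concern in long sessions, but your humidified incubator takes care of it. I did pause over a conduction blocker sitting next to the connecting axons, since an inhibitor that strays can disable a pathway you meant to test. When those axons are stimulated in the channels, upstream TTX removes most evoked responses despite the counterflow, probably by seepage, and one uses CPP and CNQX at 50 µM each instead.

That failure requires a measurement that needs the incoming axons to conduct. You want their input gone, and are recording only spontaneous activity, which stays stable downstream for about three hours in this arrangement. Your exposure lasts 110 minutes.

Three sessions take seven hours, so book eight to allow for changeovers, and use TTX as planned.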